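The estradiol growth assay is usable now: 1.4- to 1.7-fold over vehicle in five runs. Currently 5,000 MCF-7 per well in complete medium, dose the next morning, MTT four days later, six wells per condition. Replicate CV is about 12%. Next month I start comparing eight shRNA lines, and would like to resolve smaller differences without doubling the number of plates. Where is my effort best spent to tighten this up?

Put the effort into widening the response, which should gain you more than extra replicates. Hormone depletion before dosing is the standard way to lower the vehicle baseline. Give the cells three days in phenol red-free medium with 5% charcoal-stripped FBS, changing it daily, then seed 2,000 to 3,000 per well in the same medium. Dose with 1 nM estradiol the next day, refresh every two days and read on day six. Pilot this on the control line, including 100 nM fulvestrant to reveal residual estrogen, and reserve one serum lot.

You may also get a wider response in complete medium, where factors the cells secrete can build up and blunt it. In the same pilot, seed about 1,000 per well and replace all the medium and treatment at dosing and daily, including vehicle wells. The gain varies between stocks, so check with cell counts that it outweighs any scatter from aspiration.

Next, work on the CV, which can often reach 5 to 8%. Break up clumps, remix the reservoir as you seed, rest plates for 20 minutes at room temperature and fill the perimeter with PBS. If scatter persists, try SRB or a DNA stain, which avoids losing formazan during aspiration and is less affected by metabolic changes from knockdown.

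For the comparison, use four wells per condition and at least three independent runs, with the nontargeting control on every plate. That fits six test lines plus the control, with and without estradiol, in the inner 60 wells. Analyze log fold changes with run as a block, and take a dosing-day reading so that slow growth isn't mistaken for a weak hormone response.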